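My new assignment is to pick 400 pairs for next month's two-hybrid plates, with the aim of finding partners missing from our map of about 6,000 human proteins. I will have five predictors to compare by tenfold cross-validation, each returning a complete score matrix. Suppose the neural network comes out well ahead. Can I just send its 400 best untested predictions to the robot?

Before sending anything, I need to count the rows in which bait and prey are the same protein. A model can excel on a human map with almost its entire top list on the diagonal. The likely reason is that self-pairs there are positive roughly forty times as often as other pairs. The plates would not correct my choice, since plenty of homodimers would confirm.

I will make that count for all five models. If self-pairs are common, I need two comparisons. On the diagonal, I will test each model against random self-pairs and self-pairs ordered by number of training interactions. Off it, I will remove self-interactions from the held-out positives, mask self-pairs and training pairs among the candidates, take a new top 400, and recompute precision and precision-recall area.

The network may still have good partners lower down, so I won't discard it unexamined. I also can't promise a yield. The robot gets 400 pairs from whichever model leads off the diagonal, together with positive and random reference pairs.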